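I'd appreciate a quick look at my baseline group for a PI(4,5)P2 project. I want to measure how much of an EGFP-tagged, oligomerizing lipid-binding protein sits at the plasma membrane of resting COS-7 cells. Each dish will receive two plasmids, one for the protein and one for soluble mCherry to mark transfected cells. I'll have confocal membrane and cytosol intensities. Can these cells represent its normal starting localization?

A hasty verdict would reject these cells just because they carry a second plasmid. Co-expression does lower at least one such protein's localization when the partner is the Lyn11-FRB membrane anchor used for rapamycin recruitment, or one of several lipid reporters. Your only partner is soluble mCherry, which causes no clear loss of that protein from the membrane.

Keep expression and imaging time consistent. Calculate 100 × M/(M + C) from mean membrane and cytosolic intensities, with free EGFP showing the floor. Go ahead and use these cells as your baseline.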